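A biochemist buying arginine-rich histone, a DNA-packing protein preparation from calf thymus, might reasonably assume that the bottle holds the histone called H3. Yet related proteins come through purification with it and can outweigh it. The balance is accurate, and the H3 dose is still overstated.

A materials scientist can be misled by an equally good balance. Heating polymer-coated nanotubes in oxygen should remove only the coating, but the tubes probably burn with it, exaggerating the result. Measuring nitrogen, abundant in this polymer, avoids that. In both cases, one ingredient gets credit for a mixture.

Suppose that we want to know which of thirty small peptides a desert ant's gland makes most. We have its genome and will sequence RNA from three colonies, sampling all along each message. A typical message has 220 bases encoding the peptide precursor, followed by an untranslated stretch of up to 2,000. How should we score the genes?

The standard score, transcripts per million, would be our balance, accepting reads from anywhere on the message. Coding reads are the ingredient we want, and the others could make a minor product look like the gland's speciality.

Some peptide genes do have most of their reads in that trailing stretch, the 3′ UTR, although nobody knows why or how commonly. So score the coding region alone. Add up the sequenced bases aligned between its start and stop signals, divide by its length, normalise within each sample and average the colonies. Then look at where each front-runner's reads fall, making sure that they cover the finished peptide. This still measures only RNA, so check the winners against the secretion by mass spectrometry where possible.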